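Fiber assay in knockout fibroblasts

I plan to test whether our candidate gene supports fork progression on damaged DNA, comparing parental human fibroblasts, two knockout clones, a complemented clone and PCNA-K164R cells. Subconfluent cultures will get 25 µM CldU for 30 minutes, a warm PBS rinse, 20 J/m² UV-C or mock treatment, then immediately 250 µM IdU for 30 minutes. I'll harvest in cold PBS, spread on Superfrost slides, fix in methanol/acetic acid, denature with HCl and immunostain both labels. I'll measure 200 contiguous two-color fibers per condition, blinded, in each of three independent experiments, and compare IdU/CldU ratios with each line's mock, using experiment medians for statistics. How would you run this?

The ratio depends on the first track being a fair reference for the second. The two analogues differ in concentration and staining, and the rinse briefly interrupts synthesis, so even undamaged forks may not give a ratio of one. Each line's mock shares those effects, however, and the tenfold IdU excess should outcompete residual CldU.

One effect the mock does not share is irradiation of CldU-containing DNA, which can be photosensitive. That DNA lies behind the fork, while the lesions that impede progression lie ahead in unsubstituted template. All lines receive the same label and dose, and IdU is incorporated only after exposure. Degradation of the first track in a knockout could inflate its ratio, but extensive loss within thirty minutes seems unlikely and would show in the CldU lengths you already measure.

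Baseline speed might not cancel completely either, because a slower fork meets fewer lesions during the pulse. Your mock tracks will reveal any such difference. At 20 J/m², I would roughly estimate one lesion per several to ten kilobases, against tracks spanning tens of kilobases, so most forks should be challenged. Rinsing before irradiation also removes medium that would absorb UV-C.

Scoring contiguous two-color fibers excludes newly fired origins, as it should, although it also omits forks that stop before incorporating visible IdU. Repriming can likewise leave gaps within apparently continuous tracks. These features limit what a negative result means, but they do not undermine a measurement of progression among continuing forks. PCNA-K164R provides a useful benchmark for impaired damage tolerance, and two knockouts plus complementation address clonal artifacts.

I would run it as planned. I am fairly confident that a larger UV-induced drop in the ratio in both knockouts, reversed by complementation, would support a role in fork progression on damaged DNA, with little risk that labeling or handling explains it.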